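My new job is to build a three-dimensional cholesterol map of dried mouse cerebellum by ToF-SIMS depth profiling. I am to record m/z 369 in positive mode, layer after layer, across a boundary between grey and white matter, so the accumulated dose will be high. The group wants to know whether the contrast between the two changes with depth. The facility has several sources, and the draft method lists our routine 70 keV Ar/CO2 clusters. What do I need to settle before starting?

I need a beam that sees grey-matter cholesterol in the first place, and low fragmentation doesn't promise that. In low-dose imaging of dried mouse brain on the J105, 70 keV Ar/CO2 gives less m/z 369 than the more destructive 40 keV C60, with hardly any from cerebellar grey matter. My contrast could be exaggerated from the very first layer.

Should I just swap to C60? Its lead over Ar/CO2 isn't established for high doses or tissue depth profiles. Besides, even at the surface, some labs get almost no grey-matter cholesterol with it.

Water clusters are my starting point, then. In imaging they reveal both tissue types and come closest to the real white-to-grey ratio. I'll use CO2-doped water at 70 keV, with about 20,000 molecules per cluster.

On a spare section, I'll image fresh cortical fields side by side with water and Ar/CO2, both in positive mode at about 1e12 ions/cm². If water's excess dwarfs the variation among fields, our routine beam is missing cholesterol, and I'll write water into the final method.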